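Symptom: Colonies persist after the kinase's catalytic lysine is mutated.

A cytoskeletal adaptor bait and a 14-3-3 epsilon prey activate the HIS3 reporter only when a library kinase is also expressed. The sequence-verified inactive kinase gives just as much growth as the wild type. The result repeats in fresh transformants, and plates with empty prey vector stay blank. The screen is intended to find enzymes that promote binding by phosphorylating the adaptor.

The prey is a 14-3-3 protein, which binds many kinases. Yours may tether it to the adaptor, driving HIS3 so effectively that an additional catalytic contribution is invisible. Rejecting the hit would be premature.

Log it as "activity not required in yeast; phosphorylation undetermined". In mammalian cells, compare vector with equally expressed wild-type and inactive kinase. Quantify the immunoprecipitated adaptor's phosphoprotein-to-total-protein ratio and its bound-to-input ratio on recombinant prey beads. Advance the hit if wild type raises both ratios over both controls, beyond replicate variation.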